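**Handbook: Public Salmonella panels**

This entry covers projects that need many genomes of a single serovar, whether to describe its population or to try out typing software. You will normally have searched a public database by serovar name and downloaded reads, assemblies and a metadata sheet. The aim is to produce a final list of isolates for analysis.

1. **Retype everything with SeqSero2, even if the database used it.** Stored and fresh results can differ systematically, admitting another serovar and making good software look bad.
2. **Add bettercallsal and SISTR, and compute the matching fraction between all sources.** A few percent may conflict, but that expectation rests on little evidence.
3. **Sort conflicts by serovar and antigen.** This exposes any shared direction. Separate incomplete formulas and probable mixtures, which can mimic real differences.
4. **Build a tree of the contested locus with confirmed references and uncontested isolates.** Use fliC or fljB for H antigens and rfb for O. The cgMLST serovar label cannot substitute, because it merely names the nearest reference.
5. **Cluster cgMLST profiles, then gene content.** This tests whether the group also differs across the genome.
6. **Rename or remove groups when fresh calls, tree and clusters concur.** Divergence alone leaves a group unresolved, since serovars can be polyphyletic.
7. **Analyse with and without unresolved groups.** This shows whether they matter. Confirm representatives with antisera where possible.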